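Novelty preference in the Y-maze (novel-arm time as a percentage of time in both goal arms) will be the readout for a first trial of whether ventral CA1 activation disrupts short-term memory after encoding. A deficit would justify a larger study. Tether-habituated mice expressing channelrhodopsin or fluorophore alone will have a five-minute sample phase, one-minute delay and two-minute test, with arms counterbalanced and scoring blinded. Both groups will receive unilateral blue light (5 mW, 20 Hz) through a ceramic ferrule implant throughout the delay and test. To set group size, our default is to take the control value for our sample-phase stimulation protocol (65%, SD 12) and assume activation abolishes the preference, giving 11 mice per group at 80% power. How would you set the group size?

The arithmetic is reasonable: a fall from 65% to 50% with an SD of 12 needs about 11 mice per group. Assuming complete abolition is optimistic, though defensible in a first trial seeking a large effect. Either way, the calculation depends on controls actually reaching 65%.

That figure comes from stimulation during the sample phase, so those mice made their choices with the light off. The new controls will be illuminated throughout the delay and test. Tether habituation addresses the cable, and counterbalancing and blinding address bias, but none establishes that preference survives this change. Heating should be modest with 5 mW pulses. Visible light is harder to dismiss, because ceramic ferrules and their junctions can glow, and flicker on the head could distract a mouse or compete with the spatial cues it needs.

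The fluorophore group prevents such an effect from being mistaken for neural activation, but it cannot restore lost power. If controls reach only 60%, even complete abolition requires about 24 mice per group, and at 57.5% it requires about 42. With 11, a real disruption could easily be missed and the larger study wrongly abandoned. Such a fall is only a risk, but the existing data cannot exclude it.

I would therefore not fix the number at 11 yet. Cover the ferrule junction with an opaque sleeve, then run about ten fluorophore-only mice under the exact delay-and-test illumination. Size the trial from their margin above 50% and their SD, treating both conservatively given the small sample, and proceed only if they show a clear preference.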